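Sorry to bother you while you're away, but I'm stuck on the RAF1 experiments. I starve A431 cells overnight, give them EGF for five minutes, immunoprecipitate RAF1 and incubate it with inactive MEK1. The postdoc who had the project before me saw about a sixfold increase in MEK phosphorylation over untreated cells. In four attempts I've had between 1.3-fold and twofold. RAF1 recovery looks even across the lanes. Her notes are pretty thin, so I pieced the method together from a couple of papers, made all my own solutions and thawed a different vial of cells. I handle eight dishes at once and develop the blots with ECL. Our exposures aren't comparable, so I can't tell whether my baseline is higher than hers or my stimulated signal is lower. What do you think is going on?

My best bet is that your baseline is high. A431 cells have so much EGF receptor that their own ligands can keep the pathway running through starvation. Use them at about 70% confluence, wash twice before starving, and refresh the serum-free medium two hours before stimulating.

Next, you may be losing activity during harvesting. Eight dishes are hard to time together, and RAF1 is readily dephosphorylated. Stagger them a minute or two apart, rinse with ice-cold PBS and lyse immediately on ice. Check that your buffer contains 50 mM NaF, 10 mM beta-glycerophosphate and 1 mM activated orthovanadate, and assay the same day. Weak stimulation is also possible, so try fresh EGF at 100 ng/ml.

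The assay could also be compressing a real difference through saturated ECL, substrate depletion or MEK that is already phosphorylated. Start with 0.5 to 1 µg MEK1, 100 µM ATP and 10 mM magnesium chloride at 30 °C, sampling at 5, 10 and 20 minutes. Use a digital imager, with twofold dilutions of your strongest sample to check linearity.

The quickest way to separate these is to blot leftover input lysates for phospho-MEK and phospho-ERK. Strong signals in untreated cells point to the baseline, while weak signals throughout suggest the EGF or harvesting. A clear induction puts the problem in the IP, assay or detection.

Next time, use just four dishes: untreated and EGF-treated, each with or without an hour of 1 µM erlotinib. If the drug lowers the untreated activity, basal receptor signalling is contributing. Include a control IgG IP and a no-ATP reaction, since background alone can turn sixfold into twofold. Avoid RAF inhibitors as cellular controls, because they can paradoxically activate RAF1.

If it's still poor, test for mycoplasma and thaw a vial from her freeze. It's also worth asking her for her buffer recipe and whether she subtracted background.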